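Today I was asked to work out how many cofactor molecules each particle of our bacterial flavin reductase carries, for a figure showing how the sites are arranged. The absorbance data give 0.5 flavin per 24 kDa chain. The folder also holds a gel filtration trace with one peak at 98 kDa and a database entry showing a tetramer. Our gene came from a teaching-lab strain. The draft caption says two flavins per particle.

That caption is 0.5 multiplied by the subunit count, so I need to be sure of the count. A hexamer would carry three flavins on average. The column measures hydrodynamic size in a diluted sample, and a compact or dissociating 144 kDa hexamer could pass for a tetramer. The database may describe a different variant.

I will start by aligning our actual sequence with the crystallised one, watching for cysteines, since one substitution can change the assembly. I don't know how often that happens, so I will test it with reducing and nonreducing SDS-PAGE. If a 48 kDa band appears only without reductant, I will compare native masses with and without DTT, or remove the cysteine.

Most of my effort goes into masses that don't depend on shape. I will use native mass spectrometry in volatile buffer over roughly 0.2–40 µM, treating abundances as relative, and mass photometry near 100 nM, which won't see the monomer. They should agree at comparable concentrations. Multi-angle light scattering is a fallback, although it averages unresolved species.

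Then I will vary concentration and time after dilution, including the conditions used for the absorbance reading. Shifting proportions mean equilibrium, and for a monomer–dimer step I can fit Kd = [monomer]²/[dimer]. Fixed proportions of coexisting species would suggest covalent or kinetic trapping.

If we collect small-angle X-ray scattering, I will fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average and inherits concentration errors. AlphaFold Multimer can suggest arrangements at several copy numbers. I will inspect models with ipTM above 0.85 for clashes and incomplete symmetry, knowing it can miss hexamers and disulfide effects.

The caption will give the species, average flavin load, concentration, buffer, redox state and variant. Until then, two per particle is provisional.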